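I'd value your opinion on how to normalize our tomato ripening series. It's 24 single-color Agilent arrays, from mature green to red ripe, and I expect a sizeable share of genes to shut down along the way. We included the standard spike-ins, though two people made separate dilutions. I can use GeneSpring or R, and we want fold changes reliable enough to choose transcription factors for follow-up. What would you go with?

I'd use limma in R and normalize on a set of stable genes. Quantile normalization and GeneSpring's default 75th percentile shift both assume comparable distributions, so widespread shutdown can shrink real decreases and make unchanged genes look induced. I wouldn't scale to the spikes, since that would build in the dilution difference.

- Read the files with read.maimages(source="agilent", green.only=TRUE), apply normexp background correction with an offset of about 16, and take log2.
- Keep probes above background in all replicates of at least one stage, so genes that switch off survive.
- Choose about 5,000 rank-invariant, noncontrol probes spanning the intensity range, since a few hundred give erratic curves. Discard those with the highest rank variance across all 24 arrays in four equal rounds, re-ranking each time because changing genes displace stable ones. Then use normalizeCyclicLoess with span=0.25, weighting only those probes.
- Check that references such as CAC, SAND and Expressed stay flat while RIN, PSY1 and PG2A rise. Use the spikes to check linearity within each person's dilution.
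- Fit stage, plus operator if the two aren't confounded.

The set size and span are Affymetrix starting values, so check that the stable probes follow zero on MA plots, widening the span toward 0.5 if coverage is patchy. This needs many unchanged genes and can't recover a uniform drop in all transcripts.

Run quantile normalization alongside. If the results barely differ, use that for simplicity. Otherwise, favor transcription factors that change at least twofold at 5% FDR under both methods, and confirm them by qPCR against two or three references.

For genes that fall to background, trust the direction more than the size of the fold change, which will usually be underestimated.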